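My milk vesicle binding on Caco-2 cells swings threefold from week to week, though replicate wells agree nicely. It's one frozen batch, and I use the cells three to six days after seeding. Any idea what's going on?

The likeliest cause is that three to six day window. Over that time Caco-2 cells typically reach confluence, tighten their junctions and begin to polarize, changing both the cell number and the receptors vesicles can reach. Replicate wells share that history, so they agree while weeks differ.

Plot your old results against days since seeding, then seed on staggered days and assay day three, four, five and six cultures together from one thawed aliquot. If that recreates the swing, fix the seeding density, assay day and last feed. A reasonable start is 50,000 cells per cm², fed on day three and used on day four, with signal normalized to nuclei. Keep to one serum lot and a narrow passage range. If you need mature enterocytes, use about 21 days.

If age makes little difference, suspect the aliquots, since milk vesicles and residual casein can clump on thawing. Compare three on one plate, then use single-use tubes, thawed and mixed identically. If you label afresh each week, measure the input fluorescence and switch to one labeled stock. Last, check instrument drift with fluorescent beads at fixed settings.

Look at where the vesicles sit, too. Bright rims around cell islands point to confluence, because free edges expose membrane that a closed monolayer hides.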